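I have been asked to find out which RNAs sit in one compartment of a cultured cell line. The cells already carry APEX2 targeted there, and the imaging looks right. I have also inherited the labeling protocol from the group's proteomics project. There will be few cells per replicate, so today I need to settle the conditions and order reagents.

Yield will be my constraint, and the proteomics recipe's 0.5 mM probe would sacrifice RNA. I'll order biotin-aniline and load it at 5 mM for 30 minutes at 37°C, followed by 10 seconds of 1 mM peroxide. Cells tolerate that much probe, and labeling should stay local. Simply using tenfold more biotin-phenol would inflate off-target capture. Since support comes only from HEK293T cells, I'll pilot both biotin-aniline doses by RT-qPCR. I'll keep 5 mM if target recovery improves without a drop in its ratio to a distant transcript's recovery.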